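Yeast in a chemostat divide at all hours, yet the Wright–Fisher model marches them through separate generations. It can still match a strongly beneficial variant's rise, because it hides its timing errors in an exaggerated rate of variant formation. Which of its simplifications matters most is unknown.

I met something similar in my reading on wastewater. Each viral lineage is given one reference pattern, although real genomes carry extra mutations. The fit explains these by moving abundance between relatives, and deeper sequencing doesn't help. Both methods lock down something doubtful, and the adjustable numbers pay for it.

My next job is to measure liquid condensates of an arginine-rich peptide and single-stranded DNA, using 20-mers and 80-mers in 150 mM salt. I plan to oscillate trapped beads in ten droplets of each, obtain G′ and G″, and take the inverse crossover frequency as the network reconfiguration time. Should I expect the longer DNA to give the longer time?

I would be locking something down too, namely the number of relaxation modes. If there are two, my lone timescale has to answer for both. One mode is my version of discrete generations or a single reference, and ten consistent droplets would no more expose it than extra reads do.

The direction has to come from the two-mode equations, which put the crossover time below the network time. Imagine the 80-mer has modes at 20 and 400 ms, the fast one with half the slow one's viscosity. I would read 25 ms, and call it faster than a single-mode 20-mer at 100 ms.

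So either order could appear. Above a fast-to-slow viscosity ratio of about 0.25, the crossing follows the mode attributed to conformational motion. A blanket correction factor won't work, since that ratio may change with length. I'll fit both moduli together to two Maxwell components, check that the second is warranted, and compare the slower times, bootstrapping over droplets.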